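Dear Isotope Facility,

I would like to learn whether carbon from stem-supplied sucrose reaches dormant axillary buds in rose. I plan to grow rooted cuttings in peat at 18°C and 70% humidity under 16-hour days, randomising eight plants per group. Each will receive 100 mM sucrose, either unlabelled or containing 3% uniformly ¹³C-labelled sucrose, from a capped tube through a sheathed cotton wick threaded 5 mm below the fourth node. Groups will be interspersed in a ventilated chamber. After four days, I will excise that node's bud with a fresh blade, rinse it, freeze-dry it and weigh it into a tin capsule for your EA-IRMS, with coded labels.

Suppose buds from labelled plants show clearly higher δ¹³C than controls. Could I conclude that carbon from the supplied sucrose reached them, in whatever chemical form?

The inference holds if nothing except carbon from the feed could plausibly make the labelled plants' buds isotopically heavier than the controls.

Wounding, osmotic stress and extra sugar can all alter photosynthetic discrimination or bud metabolism. Both groups, however, receive the same wick and sucrose concentration, so these effects should be shared. Ordinary cane sucrose is heavier than rose tissue, but it would also be present in both feeds. The labelled solution contains roughly four atom percent ¹³C against a natural level near 1.1, so supplying just one percent of bud carbon would raise δ¹³C by roughly 25 to 30 per mil. That is well beyond ordinary variation between plants.

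Surface contamination deserves thought because the wick is only 5 mm from the node, and leaked solution would enrich only the labelled group. The capped tube and sheathed wick limit that route, while the fresh blade prevents transfer between plants and rinsing removes highly soluble sucrose from the surface. Labelled stem tissue attached to the sample could also contribute, but a rose bud is distinct enough to excise, and nothing described suggests that stem would be taken with it.

Labelled sucrose could also be respired and the carbon dioxide fixed again. Ventilation dilutes any that escapes, and interspersed controls breathe the same air, so transfer between plants would tend to shrink the difference. Refixation within a labelled plant still delivers carbon that came from the supplied sucrose, as does conversion to hexoses or amino acids. These routes would matter for a claim about intact sucrose or a particular transport pathway, but the proposed conclusion makes neither claim, and combustion measures carbon in every form.

None of these risks is likely to produce a clear, false enrichment, so the work can go ahead as planned. Clearly higher δ¹³C would support, with high confidence, the conclusion that carbon from the supplied sucrose reached the buds in some chemical form under these feeding conditions.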